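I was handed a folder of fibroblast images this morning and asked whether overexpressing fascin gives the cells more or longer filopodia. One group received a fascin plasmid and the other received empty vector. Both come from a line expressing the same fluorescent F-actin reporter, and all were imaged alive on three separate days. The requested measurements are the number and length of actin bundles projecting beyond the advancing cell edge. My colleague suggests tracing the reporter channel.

A rushed analysis would overstate my certainty by treating every filopodium as an independent sample. I will summarize by cell and then by day.

Is the shared label suitable? I would worry if a membrane protein such as M6a were inducing thin, actin-poor tubules. Actin labels and even DiI can miss much of those, making the overexpressing group look less affected than it is. I would then need the protein's own tag and a matching membrane control.

Here, though, the objects I have been asked to measure are actin bundles, and fascin is a cytoplasmic protein that bundles actin. The reporter marks the very structure I want in both groups. The cells were alive, so fixation losses do not enter into it either.

I will follow my colleague's suggestion. After masking the filenames and choosing a minimum length, I will trace each bundle from the cell edge to its tip. Then I will compare counts per cell and length distributions, showing the three days separately.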